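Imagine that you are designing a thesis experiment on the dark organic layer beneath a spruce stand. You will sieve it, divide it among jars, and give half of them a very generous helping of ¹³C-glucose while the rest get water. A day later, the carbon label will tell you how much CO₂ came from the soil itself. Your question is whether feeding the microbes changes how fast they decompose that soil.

The size of that helping is what would catch a soil biochemist's eye. Give this material a big glucose pulse and its own respiration dips by a tenth to nearly a third, while gross nitrogen mineralisation goes up severalfold. Your gas samples see only the dip.

My bet is that the microbes are digging into organic matter for nitrogen, though I can't dismiss their turning over nitrogen they already hold. So I suspect that CO₂ can fool you even about the sign of the change in decomposition.

Add parallel jars, then, and put the same ¹⁵N-ammonium and moisture into everything. Run water, a realistic dose and your big one in triplicate. Extract with KCl at zero, four and twenty-four hours. Call the ammonium pool M, check that it stays measurable, and call its ¹⁵N excess E. Gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

When the two disagree, my first try would be two separate results, each treatment minus control. Put both in the thesis, and don't announce that decomposition slowed.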